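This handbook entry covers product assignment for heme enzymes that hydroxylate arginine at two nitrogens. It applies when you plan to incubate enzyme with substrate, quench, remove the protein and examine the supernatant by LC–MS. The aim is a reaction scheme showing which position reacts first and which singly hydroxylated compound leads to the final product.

Quenched supernatants from this kind of reaction keep changing. At room temperature, Nδ,Nω-dihydroxyarginine is lost entirely within a week, while the combined monohydroxyarginine signal increases. Samples stored that way underreport double hydroxylation.

1. Set up separate measurements of the Nδ and Nω isomers, using MS/MS fragments matched to synthetic standards. They coelute, and a combined peak hides which one is changing.

2. Run a reaction long enough to make the dihydroxy product, then quench it and remove the protein. A no-enzyme control is no substitute, since it lacks the compound whose loss you need to follow.

3. Add an internal standard and seal replicate aliquots. Normalizing to the standard keeps drift and evaporation from passing for chemical change.

4. Analyze aliquots immediately, after one assay duration and after a week at room temperature. The first gives the fresh level, the second shows change on the reaction's own timescale, and the third shows the effect of storage.

5. Compare each isomer's gain over one assay duration with its fresh level. This is the deciding comparison, as even a large gain over a week may be too slow to matter in fresh samples. If the gain can explain the fresh level while dihydroxyarginine falls, do not count that peak as evidence of direct hydroxylation. Otherwise, look for direct formation at early reaction times.

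6. If the mixture changes, first try injecting every sample after the same short delay. With other products, quenches, pH values or cold storage, work promptly and run this check before redesigning the assay or discarding data, since stability may differ.

7. Interpret feeding experiments narrowly. Conversion of a supplied isomer shows that the enzyme accepts it, without showing that the enzyme makes it from arginine.

Build the scheme from promptly measured, isomer-resolved time courses, and give a minor isomer no arrow until step 5 is complete.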